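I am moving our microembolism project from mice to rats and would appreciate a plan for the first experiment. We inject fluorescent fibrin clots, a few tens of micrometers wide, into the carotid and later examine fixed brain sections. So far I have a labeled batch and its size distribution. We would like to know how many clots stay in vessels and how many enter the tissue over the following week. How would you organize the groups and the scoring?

The clots you count are those that reached the brain, survived until collection and kept their label through processing. Survival matters most here. Mice can retain clots for days, but in rats, fibrin of 10-40 µm can become undetectable in vessels and tissue alike within 24 hours. Plan on having almost nothing to score from day one onward.

1. Begin with a short pilot, taking brains immediately and at 1, 3, 6 and 24 hours. This spacing has not been validated, and the sparse evidence may reflect clot preparation as well as species. The immediate group shows whether your clots arrive and stay visible.

2. Inject a known number of non-degradable beads of another color alongside the clots. Use a low dose, because beads cause occlusion and barrier leakage. Injections sometimes fail, so remove animals with few or no beads.

3. Tally both particles in the same sections. With R as clots divided by beads, the fraction remaining is R(t)/R(0). Clots that break into pieces can make this too high.

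4. Place the main groups at times when the pilot shows enough clots to classify.

5. Give intravenous lectin before collection and stain for laminin. Record each particle as luminal, outside the lumen but within laminin, or beyond laminin. Where there are none, give the amount of tissue searched and calculate no proportions.

6. Read beads without fibrin as support for clearance only if the early control was positive. Distinguishing dissolution in the lumen from crossing followed by degradation requires early or live imaging, or impaired fibrinolysis.

7. Address the week-long question with 15-25 µm polystyrene beads on days one, three and seven. Expect roughly half to be leaving or outside after a week, but do not apply that figure to fibrin.

Repeat the pilot if you switch to larger, lysis-resistant, cholesterol or calcified emboli, which may last longer.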